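How can something get worse when nothing about it has changed? Take a correctly assembled RNA sequence, scored by how many sequencing reads support it. Add a longer sequence that contains it, and the software may award all those reads to the newcomer. Our sequence, still correct, drops to the bottom.

Or take a secondary amine that you want to turn into a guanidine. It must attack a reactive intermediate, of which there is only so much. Choose tetramethylpiperidine as your base, and the base captures some first, so your yield falls.

One case is bookkeeping and the other chemistry, but in each, performance depends on who else is being served.

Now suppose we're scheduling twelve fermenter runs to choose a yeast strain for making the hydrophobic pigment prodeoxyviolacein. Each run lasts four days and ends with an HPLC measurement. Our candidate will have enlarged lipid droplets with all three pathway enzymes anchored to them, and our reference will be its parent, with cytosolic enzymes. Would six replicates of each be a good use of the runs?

Notice that the candidate makes three demands on one resource, so meeting any of them may shortchange the rest. Droplet surface is our pool of reads, our intermediate, and the most useful fusion may lose its share. Six replicates would then measure a depressed titer very precisely, while a better strain went unbuilt.

Anchoring several enzymes can yield much less than anchoring the best one, probably because they compete for room. Not every lab finds this, so spend your runs finding out. Start with the enzyme whose substrate most prefers oil, the last. Run triplicates of four strains: the parent, that enzyme alone facing inward, that enzyme alone facing the cytosol, and the first enzyme alone facing the cytosol. Book a second round for combinations of whichever help, and make the best single fusion the reference in that analysis.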